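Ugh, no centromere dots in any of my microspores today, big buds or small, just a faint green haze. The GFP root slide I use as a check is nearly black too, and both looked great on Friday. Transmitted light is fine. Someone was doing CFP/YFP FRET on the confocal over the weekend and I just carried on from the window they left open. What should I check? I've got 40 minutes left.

The confocal is most likely still on the FRET settings, since your control slide has gone dark too.

1. Open one of Friday's images and use Reuse or Apply Settings, or load the standard GFP configuration. Test on the root slide.
2. If it's still dim, check that the 488 nm laser is on and out of standby, the dichroic suits 488, and detection covers about 500 to 550 nm. Match Friday's power and gain, with the pinhole near 1 Airy unit.
3. Look at the root by epifluorescence. If it's bright, the problem lies in the confocal laser or light path, so call the facility manager rather than spend time restarting.

If it isn't fixed in ten minutes, move to a widefield and keep uncut inflorescences in water. Once it works, save your own preset.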